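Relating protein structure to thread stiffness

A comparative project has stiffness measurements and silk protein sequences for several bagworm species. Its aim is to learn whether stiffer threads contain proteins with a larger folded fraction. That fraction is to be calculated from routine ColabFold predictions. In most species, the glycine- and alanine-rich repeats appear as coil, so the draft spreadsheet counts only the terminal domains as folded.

A folded fraction calculated this way may largely measure search success. Default MMseqs2 alignments can omit nearly all matches to repeats, which then tend to be modelled as coil. Any correlation with stiffness inherits the error.

Begin by recording non-gap depth per residue for every species. Wherever repeats are shallow, rebuild the alignment with Jackhmmer before scoring or excluding them. Use unmasked fragments shorter than about 1,000 residues, preserving domains. Combine hits from UniRef90, small BFD and MGnify, with starting minimums of 50% coverage and 20% identity. Verify the gain over the repeats, then produce five models with eight ensemble passes and Amber relaxation. Check whether independent runs share a topology.

Calculate the fraction under both searches, listing recurring folds separately as candidates, since a strict pLDDT cutoff would discard those near 50. If the relationship with stiffness changes, report it as dependent on the alignment. Jackhmmer has not been shown to be generally more accurate, so candidate folds need support from diffraction or NMR of the threads.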